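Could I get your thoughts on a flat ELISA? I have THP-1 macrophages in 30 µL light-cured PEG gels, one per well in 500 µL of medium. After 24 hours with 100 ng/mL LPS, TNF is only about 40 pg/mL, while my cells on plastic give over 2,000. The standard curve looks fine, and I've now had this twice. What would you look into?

My best bet is that you have fewer responding cells per mL than on plastic. A 30 µL gel at a million cells per mL holds only 30,000 cells, against perhaps 250,000 in a plated well. Compare TNF per live cell first. If that closes much of the gap, use 150,000 to 300,000 cells per gel in 250 µL, provided it stays covered.

Next I'd suspect damage from harvesting or curing. THP-1 cells differentiated on plastic tolerate scraping poorly and can die after a cure that monocytes survive, possibly from radical damage. Run a live/dead stain when you would add LPS. Below about 80% viability, try encapsulating them as monocytes, differentiating in the gel with 200 nM PMA for 72 hours, and washing at least twice before LPS. This may not help in every setup, so check viability and CD11b with both orders. If you must differentiate first, lift with Accutase, use the shortest cure that sets, and rest the gels overnight.

The gel could also delay LPS entry or TNF escape, as LPS aggregates and TNF is a 51 kDa trimer. Thinner gels or less polymer help both. Finally, macrophages in bare PEG may simply respond less, so add 1 to 2 mM RGD if it's missing.

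One plate should separate these. With matched cell numbers and volumes, stimulate encapsulated cells, replated cells from the same harvest, and cells on top of a gel, each with an unstimulated control. Weak replated cells implicate harvesting, while a weak response only inside viable gels suggests transport or confinement. If it's still unclear, measure TNF mRNA at two to four hours. Strong induction would point to retained protein.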